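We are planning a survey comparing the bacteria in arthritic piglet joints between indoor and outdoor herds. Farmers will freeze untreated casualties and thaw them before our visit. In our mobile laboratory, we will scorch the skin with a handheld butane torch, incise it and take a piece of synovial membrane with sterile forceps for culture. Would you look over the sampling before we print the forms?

Add 70% alcohol ahead of the torch. Scorching alone can leave live skin flora, which contaminate a biopsy just as they do a swab and could masquerade as a housing difference. Wipe the cleaned site, allow full evaporation, put the wipes and bottle well aside, and heat for 2–4 seconds.

Because many samples will still pick up contaminants, begin every carcass with an apparently healthy opposite joint. Within each housing type, compare each organism's frequency in diseased and control joints. The benefit is unconfirmed for biopsies, so monitor your proportion of mixed cultures.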